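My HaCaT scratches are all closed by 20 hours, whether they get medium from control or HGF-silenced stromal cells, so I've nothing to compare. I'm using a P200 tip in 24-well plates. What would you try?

I'd image earlier and cut the serum first. HaCaT cells can readily close a P200 scratch overnight, so your endpoint may be hiding a real difference in speed. These are the likely problems, in order:

1. The endpoint is too late. Photograph the same marked positions at 0, 4, 8 and 12 hours, and compare the area covered while controls are about half closed.
2. Serum is driving closure. Collect conditioned medium in 0–0.5% serum from matched stromal cell numbers, and starve the confluent HaCaT cells overnight.
3. Other stromal factors or residual HGF are saturating the response, which can hide even a good knockdown. Potency varies, so try both media neat and at 1:2, 1:4, 1:20 and 1:100, keeping serum constant. Compare them at the same dilution, where control medium starts to lose effect but still clearly beats plain medium. Confirm by ELISA that secreted HGF has fallen.
4. Proliferation is helping to fill the gap. If you still need an overnight assay, give mitomycin C at 5–10 µg/ml for two hours and wash before scratching.

One pilot plate should sort this out. Include unconditioned low-serum medium with and without 20 ng/ml HGF. If plain medium still closes the gap quickly, background migration is too high. If HGF speeds closure but both conditioned media match even at submaximal dilutions despite good knockdown, HGF probably isn't the main driver.

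For more room, a P1000 tip gives a wider wound. If scratches remain too insensitive, switch to Transwells with 8 µm pores and conditioned medium underneath.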